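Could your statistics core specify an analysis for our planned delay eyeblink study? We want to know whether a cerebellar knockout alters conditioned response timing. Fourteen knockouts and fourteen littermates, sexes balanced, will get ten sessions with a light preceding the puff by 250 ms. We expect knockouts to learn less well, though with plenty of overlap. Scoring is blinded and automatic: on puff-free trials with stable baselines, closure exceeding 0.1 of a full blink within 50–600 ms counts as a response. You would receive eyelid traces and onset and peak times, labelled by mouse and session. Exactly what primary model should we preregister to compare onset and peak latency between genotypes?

Fourteen mice per genotype, each contributing many trials, calls for a mixed model with the mouse as the unit of replication. Littermates, balanced sexes and blinded scoring cover the obvious biases, and puff-free trials keep the reflex blink out of the peak measurement.

But could a convincing latency difference appear with timing intact? The knockouts are expected to learn less well, which probably means smaller closures. Take two responses that start together and rise linearly for 150 ms. One reaching 0.6 of a blink crosses 0.1 after 25 ms, whereas one reaching 0.2 crosses after 75 ms. If onset is taken at that threshold, weaker learning manufactures a 50 ms delay.

Peak time escapes that arithmetic, but small responses have noisier peaks, and poorly learned responses may be less well timed in either genotype. Would adjusting for session suffice? It would not, because equal training does not mean equal learning. Keeping only large responses would discard data and select the best knockouts.

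The traces let us define onset relative to each response's size, and the expected overlap should allow comparison at similar amplitudes without much extrapolation. Since genotype itself can affect amplitude, that comparison describes timing among detected responses of equal size and cannot prove a separate timing mechanism.

I would preregister one linear mixed model for each latency, fitted to qualifying puff-free trials, with onset recomputed as the time the rise reaches 20% of its own baseline-subtracted peak. Use fixed effects for genotype, sex, categorical session and amplitude, entering amplitude as both the mouse's mean and each trial's deviation from it, since those relationships can differ. Include random intercepts for mouse and for session within mouse. The primary result is the amplitude-adjusted genotype difference in milliseconds, with its confidence interval, Kenward-Roger degrees of freedom and Holm correction across the two outcomes.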